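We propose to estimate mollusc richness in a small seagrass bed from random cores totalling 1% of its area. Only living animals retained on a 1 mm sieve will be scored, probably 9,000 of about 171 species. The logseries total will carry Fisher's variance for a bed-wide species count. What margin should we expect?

Empty shells washed in from elsewhere won't inflate the list, since only living animals count.

However, the proposal assigns a scaled-up figure the precision of something enumerated. Doing so hides both chance in the unobserved portion and error in the fitted scaling.

Here the diversity parameter α is about 30, and the total S about 309. Fisher's variance has a ceiling of α ln 2, so it would promise ±9 regardless of how few cores supported it. With 1% cored, the true error is about three to five times that, even granting the logseries.

1. Record species s, individuals n, cored area a and bed area A.
2. Find ω = aα/n, U = S − s, x = a/(a + ω) and X = A/(A + ω).
3. Replace Fisher's variance with U + (U/α − X + x)² × α/(s/α − x).
4. Multiply its square root by 1.96. Expect a 95% margin near ±32, and label it as conditional on the model, with patchiness excluded.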